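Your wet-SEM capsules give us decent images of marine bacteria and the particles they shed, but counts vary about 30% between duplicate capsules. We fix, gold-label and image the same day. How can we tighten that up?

Uneven attachment to the membrane is the likeliest cause, followed by sampling too few fields and variable labelling.

Check your existing images first. Counting 100 objects carries about 10% random error, and clumping makes it worse. Split each capsule's fields into two interleaved sets. If those disagree as much as the duplicates, sampling is the problem, so count at least 400 objects over 20 or more preset positions, away from the support grid.

If cells and particles rise and fall together between capsules, work on attachment. Coat capsules in one batch with 0.01% poly-L-lysine, load equal volumes from one fixed suspension, and remix before each loading. Settle for a timed hour in a humid box, or spin at about 500 g for five minutes in a suitable holder. Seawater weakens electrostatic attachment, so match salinity throughout, and wash identically without uncovering the membrane.

If cell counts agree but particle counts or brightness differ, suspect labelling. Use one gold dilution, time any enhancement exactly, and keep imaging settings and thresholds constant. Rinse out chloride before silver enhancement, and include a cell-free seawater blank. If your particles are membrane vesicles, gold alone may leave many too faint to count even when cells look sharp. To check, give one labelled capsule and a blank an overnight membrane counterstain (osmium, thiocarbohydrazide, osmium, uranyl acetate, then lead citrate), and adopt it if counts rise clearly in the sample alone.

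Next time, run four capsules from one tube, spiked with distinguishable beads as a deposition check. Variation of 10 to 15% is a reasonable target. Failing that, average three or four capsules per sample.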